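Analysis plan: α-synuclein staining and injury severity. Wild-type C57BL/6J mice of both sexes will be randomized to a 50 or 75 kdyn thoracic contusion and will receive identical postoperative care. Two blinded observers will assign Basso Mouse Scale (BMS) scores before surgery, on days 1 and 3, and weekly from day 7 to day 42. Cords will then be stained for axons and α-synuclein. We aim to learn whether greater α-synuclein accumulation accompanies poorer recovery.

Drug-free BMS will be the functional endpoint. Such scores can understate tissue sparing when dopamine signalling is altered beforehand, as in constitutive α-synuclein knockouts, and rescoring after a D1/D5 agonist then helps reveal weak drive. Our mice are all wild type, and α-synuclein is only measured after death, so no challenge is needed. We will compare recovery using a mixed model with force, day, their interaction and sex, with mouse as a random effect. Final scores will be related to staining, adjusting for force, and reported as an association.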